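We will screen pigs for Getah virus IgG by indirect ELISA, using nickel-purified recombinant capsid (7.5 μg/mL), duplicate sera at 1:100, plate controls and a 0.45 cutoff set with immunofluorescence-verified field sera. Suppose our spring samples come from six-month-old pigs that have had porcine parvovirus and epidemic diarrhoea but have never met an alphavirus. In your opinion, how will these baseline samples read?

Let's ask what in these sera could stick to the plate. The first candidate is antibody left by the earlier infections. To push a sample over 0.45 at 1:100, a fair amount of it would have to recognise Getah capsid. But porcine parvovirus is a small DNA virus and epidemic diarrhoea is caused by a coronavirus, and neither has proteins closely related to alphavirus capsid. Coronavirus nucleocapsid is also a basic RNA-binding protein, but that general resemblance gives us little reason to expect shared epitopes. The cross-reactions we would take seriously come from other alphaviruses, which these pigs have never met.

Next we consider background binding. If the capsid was made in E. coli, nickel purification may leave some bacterial protein, and pigs commonly have antibodies against it. That could lift the readings somewhat. However, our cutoff was set with immunofluorescence-verified field sera, whose negatives should carry the same ordinary antibacterial antibodies and much the same history of common infections. That background is already allowed for, and we would need a markedly dirtier antigen batch or unusually sticky sera to exceed it. The plate controls help us spot such a change in assay performance.

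Could maternal Getah antibody linger if the sows were exposed? Colostral IgG has a half-life of roughly two to three weeks, so by six months we are about eight to thirteen half-lives on. Well under one percent remains, which is very unlikely to register.

So we expect these baseline samples to read negative, below 0.45 and in the range of the negative field sera. Their parvovirus and epidemic diarrhoea history should make no meaningful difference. An occasional borderline result would fit the imperfect specificity of any ELISA and can be checked by immunofluorescence, but we can run the screen as planned.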